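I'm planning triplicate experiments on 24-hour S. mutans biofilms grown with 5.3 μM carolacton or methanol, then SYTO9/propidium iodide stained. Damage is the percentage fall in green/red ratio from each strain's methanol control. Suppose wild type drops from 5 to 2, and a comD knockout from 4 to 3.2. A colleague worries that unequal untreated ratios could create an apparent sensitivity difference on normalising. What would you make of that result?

The wild type falls by 60%, from 5 to 2, and the knockout by 20%, from 4 to 3.2. The question is whether starting at 4 instead of 5 could produce that gap.

If the baselines differ because one strain takes up the dyes differently, scaling its ratios by a constant factor, dividing by its own methanol control cancels that factor. This is what the normalisation is for. Nor are the denominators flattering the result. The absolute falls are 3.0 and 0.8, and the knockout's lower baseline actually makes its fall look slightly larger as a percentage. Dividing both falls by 5 would give 60% and 16%.

Unequal baselines could mislead if the knockout were already so damaged that its ratio had little room to drop. But the wild type shows that the assay reads down to at least 2, and the knockout stops well above that. A 60% fall would have taken it to 1.6, half the value you suppose. The strains also change places: the knockout starts below the wild type and ends above it, so the difference is visible in the raw ratios before any normalising.

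For the write-up, show those raw ratios beside the percentages, and test the strain-by-treatment interaction on log ratios, using the three independent experiments as your replicates. That directly compares the wild type retaining 40% of its control ratio with the knockout retaining 80%.

The baseline difference your colleague raises does not explain this result. Provided the replicates agree, the comD knockout is substantially less sensitive to carolacton-induced membrane damage, at 20% against 60% on your measure, which supports a role for ComD in the response to 5.3 μM carolacton.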